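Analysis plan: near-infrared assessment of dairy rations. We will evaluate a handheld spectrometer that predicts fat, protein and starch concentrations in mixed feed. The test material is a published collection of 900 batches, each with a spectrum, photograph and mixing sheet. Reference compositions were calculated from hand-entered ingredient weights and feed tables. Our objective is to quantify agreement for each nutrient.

Audit the reference compositions before viewing any predictions, and score against both published and corrected values. One inflated ingredient weight distorts a batch's calculated composition while its spectrum remains normal. Direct scoring would blame the instrument, and because variance squares each discrepancy, under 1% of batches could determine the agreement limits.

1. We will tabulate quartiles, standard deviations and extremes in every split, looking for impossible compositions or loads exceeding mixer capacity.
2. We will compare ingredients with customary inclusion rates and their sum with the stated batch weight, even where that weight looks reasonable.
3. Flagged batches will be checked against photographs and mixing sheets. Corrections require independent evidence and trigger recalculation of every nutrient. Unusual but genuine rations stay, while irreparable records leave the corrected set. All decisions will be logged.
4. With d as prediction minus reference, we will report mean(|d|) and mean(d) ± 1.96 × SD(d) for both versions, with numbers amended and excluded.

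A large residual alone will never justify exclusion. If no errors emerge, one evaluation will suffice.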